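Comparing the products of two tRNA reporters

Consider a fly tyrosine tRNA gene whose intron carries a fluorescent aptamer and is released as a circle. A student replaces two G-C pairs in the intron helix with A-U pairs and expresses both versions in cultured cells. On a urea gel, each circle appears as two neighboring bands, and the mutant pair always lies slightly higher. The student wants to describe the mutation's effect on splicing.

Band position cannot establish where an intron was cut, because circles may remain folded in urea. Substitutions alone can slow them, and one junction sequence can yield two bands. Initially, report only slower migration of unknown cause. Then reverse transcribe both RNAs, amplify with divergent primers, sequence several clones, and align the junctions to their precursors. Propose altered cleavage only if the boundaries differ. If they match, conformation and base modification are the leading explanations, though neither is proven. Evidence on the frequency of such shifts is sparse, so every shifted mutant needs sequencing.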